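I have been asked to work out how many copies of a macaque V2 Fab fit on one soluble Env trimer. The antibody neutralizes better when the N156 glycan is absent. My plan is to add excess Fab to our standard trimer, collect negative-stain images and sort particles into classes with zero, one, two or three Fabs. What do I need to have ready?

Above all, I need stabilized CH505.N156Q SOSIP as a second antigen. Some V2 Fabs leave one Env's trimers bare, appearing only on protomers, yet bind this one intact. My antibody's N156 preference makes it a good candidate. With our standard trimer alone, I might score zero and wrongly decide it wrecks every trimer.

N156 mutants sometimes lose PGT145 binding and yield more non-native particles, so I'll test binding before that purification and check by EM that the unliganded trimers are whole. I'll request the construct today and count occupancy separately for each Env.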